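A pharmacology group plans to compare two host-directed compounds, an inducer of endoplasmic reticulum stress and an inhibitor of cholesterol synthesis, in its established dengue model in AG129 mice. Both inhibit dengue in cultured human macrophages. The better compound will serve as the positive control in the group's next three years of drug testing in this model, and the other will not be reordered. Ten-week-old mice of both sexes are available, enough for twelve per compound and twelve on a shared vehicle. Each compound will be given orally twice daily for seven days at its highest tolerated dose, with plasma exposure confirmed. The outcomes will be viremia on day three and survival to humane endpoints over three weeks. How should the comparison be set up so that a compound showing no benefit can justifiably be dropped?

We should start with what could make a useful compound look inactive. AG129 mice lack receptors for type I and type II interferons, and both ER stress and reduced cholesterol synthesis can interact with interferon signaling. A compound that needs that signaling could work in human macrophages and fail here.

Would that make dropping it a mistake? It would if we were judging its promise for patients. But we are choosing a positive control for this very model, and a compound that needs interferon would be useless in that role. The same goes for one that misses the mouse target or the infected tissues. We don't need an interferon-competent arm to make this decision.

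Could we simply be underdosing? We are using the highest tolerated dose with exposure confirmed, so there is little room to do better. Could we miss an effect by sampling only on day three? Possibly, but survival gives a second opportunity, and a control should work on the readouts we routinely use. Drug toxicity could also cancel a survival benefit, though that too would disqualify it.

That leaves chance and bias. With twelve per group, the standard error of a difference is √(1/12 + 1/12), or about 0.41 standard deviations. We should detect the large effect a dependable control needs, although we may miss a modest one, particularly in survival.

So we should run the three arms as planned, with six mice of each sex per arm, randomized within sex and spread across cages. We keep the challenge and dosing schedule identical and blind the assays and endpoint decisions. Beforehand, we name day-three log viremia as primary, with survival supporting it, and use the model's usual variability to set the smallest reduction useful in a control.

We then drop a compound if its confidence interval against vehicle excludes that reduction and survival shows no convincing benefit. If both fail, neither becomes our control. We can't predict the winner, but we can be fairly confident that a clear failure here justifies not reordering.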